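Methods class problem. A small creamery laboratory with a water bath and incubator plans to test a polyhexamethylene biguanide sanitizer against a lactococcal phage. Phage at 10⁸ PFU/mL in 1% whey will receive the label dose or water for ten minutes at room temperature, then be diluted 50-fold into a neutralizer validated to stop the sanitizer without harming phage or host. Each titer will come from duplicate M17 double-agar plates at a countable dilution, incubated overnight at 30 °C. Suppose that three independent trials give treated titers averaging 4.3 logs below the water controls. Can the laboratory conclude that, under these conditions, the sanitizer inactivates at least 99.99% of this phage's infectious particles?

I need four logs for 99.99%, and 4.3 clears that by a factor of two. What I am counting, though, is plaques. One plaque can come from a single infectious phage or from a clump containing many, so a lost plaque need not mean an inactivated particle.

Could carried-over sanitizer suppress plaques by damaging the lawn or continuing to act? The validated neutralizer disposes of that. Spontaneous decay in whey is covered by the water control. The treated sample should hold about 5,000 PFU/mL, or 100 after neutralization, which is low but measurable with enough plated volume, and I am told the plates are countable.

That leaves clumping. Polyhexamethylene biguanide is a polycation, while phage and the main whey proteins are generally negatively charged near neutral pH. It could bridge them into aggregates that never form in the water control. A neutralizer can stop further chemical action without breaking up existing aggregates, so its validation does not settle this.

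Could the effect be large enough? Explaining the whole reduction would take about 20,000 infectious particles per plaque, which seems implausible, so I believe there is substantial inactivation. Small clumps with random, independent killing would hardly matter either, since two rare survivors would seldom share one. But phage caught together in a whey floc may be sheltered together, making the survivors especially likely to be clustered. An average of just three per plaque would turn 4.3 logs into about 3.8 logs of true inactivation. I do not know that this happens here, but nothing in the design excludes it, and three trials would simply repeat the bias.

The laboratory can report a mean 4.3-log reduction in plaque-forming titer under these conditions. With only a twofold margin, aggregation remains too credible a risk for it to conclude that at least 99.99% of infectious particles were inactivated.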